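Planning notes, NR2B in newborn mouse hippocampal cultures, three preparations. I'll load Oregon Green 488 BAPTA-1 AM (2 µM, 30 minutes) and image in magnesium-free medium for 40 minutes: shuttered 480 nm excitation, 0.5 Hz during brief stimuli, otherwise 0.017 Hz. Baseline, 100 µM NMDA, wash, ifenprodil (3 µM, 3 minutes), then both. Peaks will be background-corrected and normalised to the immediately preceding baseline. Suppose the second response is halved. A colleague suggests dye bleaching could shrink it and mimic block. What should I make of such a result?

The signal begins with calcium entering through NMDA receptors, binding trapped dye and raising fluorescence above baseline. Dye can be lost along the way by bleaching or leakage. However, the slow imaging contributes about 40 frames, and brief stimuli add perhaps another 60, so shuttered exposure should be modest. Losing dye also scales baseline and peak together, which cancels after background correction and normalisation to the preceding baseline. To halve that ratio, substantial bleaching would have to occur within the second response itself, yet spare the identically imaged first. That is implausible.

Further upstream, the first NMDA exposure could cause receptor rundown or leave calcium elevated, raising the second baseline. With brief stimuli and a return to baseline after washing, this is unlikely to account for half the response, and a vehicle-only second challenge would measure it. At the binding step, this high-affinity dye may approach saturation, but that would tend to understate inhibition.

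A halved response is therefore best read as real ifenprodil block, showing a substantial contribution from NR2B-containing receptors, as expected in newborn hippocampal cultures at this reasonably selective concentration. Bleaching does not explain it. Because fluorescence is nonlinear and block is incomplete, it does not mean that exactly half the receptors contain NR2B.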